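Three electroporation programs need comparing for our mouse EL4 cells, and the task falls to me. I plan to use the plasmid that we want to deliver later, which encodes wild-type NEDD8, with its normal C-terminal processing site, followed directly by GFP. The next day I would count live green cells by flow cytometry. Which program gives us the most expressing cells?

Is there any reason to distrust green fluorescence from this plasmid? The NEDD8 construct that causes trouble in EL4 is the non-cleavable one, where NEDD8 stays attached directly to GFP's N-terminus. That protein gives little light for its abundance, and flow understates its accumulation. It calls for a SIINFEKL spacer and a comparison of fluorescence against blotted protein.

Our NEDD8 keeps its processing site, though. Cellular proteases cut it off and leave ordinary free GFP, so the junction responsible for the dimness is gone from the molecule I am measuring. Released GFP marks the cells that express the plasmid, which is exactly what I want to count. A spacer or a blot calibration would add nothing to this comparison.

I'll use equal cell numbers and equal DNA for each program, harvest at the same time, and gate on live single cells. Mock-electroporated cells will set the GFP threshold. Then I'll choose the program that yields the most live GFP-positive cells per cell put in.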